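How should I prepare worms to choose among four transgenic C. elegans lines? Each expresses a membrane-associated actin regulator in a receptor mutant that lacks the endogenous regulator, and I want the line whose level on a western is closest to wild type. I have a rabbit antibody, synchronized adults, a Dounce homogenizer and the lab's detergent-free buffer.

Best answer: Your target is attached to large structures, and most routes from homogenizer to gel involve throwing large things away. Whenever a preparation keeps only what passes some test, and passing depends on a property that varies between samples, differences in recovery pose as differences in amount.

Genome assembly has an example. FALCON-Phase, which separates the two parental copies, keeps only the stretch of each alternative sequence that aligns to the main assembly. Unaligned ends vanish, and real genes can look absent.

Your test would be staying afloat during the debris spin. If the receptor mutation sends more regulator down with the membranes, a correctly expressing line will look weak, and you may pick an overexpressor. If it sends less, you may pick an underexpressor.

Without detergent, even ten minutes at 1,000 rpm can pellet a large, genotype-dependent share, enough to fake a twofold loss. So rank the lines on uncleared material. Boil about 100 adults of each, and of wild type, in 60 µl of SDS lysis and sample buffer, and load about 25 worms' worth per lane. If later experiments need cleared extract, treat that spin as a fractionation: resuspend the pellet to the supernatant's volume and blot equal volumes of both.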